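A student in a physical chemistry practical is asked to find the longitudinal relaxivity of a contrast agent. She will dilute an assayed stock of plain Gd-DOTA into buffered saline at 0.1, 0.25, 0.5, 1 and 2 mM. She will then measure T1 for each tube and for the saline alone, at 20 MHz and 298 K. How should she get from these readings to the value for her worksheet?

Question 1. Most people would first plot 1/T1 against concentration and fit a line. When does that mislead?

It misleads when r1 changes with concentration. A short peptide carrying one Gd chelate can double its r1 between 20 µM and 2 mM, probably by clustering, so the slope overstates the dilute value.

Question 2. Does that apply to her tubes?

No. They contain Gd-DOTA with no peptide, and its rate is linear in concentration at these levels.

Question 3. What should she report?

She should fit 1/T1 in s⁻¹ against mM Gd and report the slope as r1, with the field and temperature.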